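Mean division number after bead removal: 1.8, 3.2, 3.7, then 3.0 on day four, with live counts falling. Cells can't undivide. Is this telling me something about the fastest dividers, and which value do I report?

Probably, yes. A falling mean with falling counts suggests that the most divided cells are dying preferentially, leaving the less divided ones overrepresented. It doesn't prove that fast division causes death, since those cells may simply have finished their burst earlier.

Report the whole time course with live counts. If you need one value, use 3.7, labelled as the peak observed mean division number on day three. It may underestimate where the cells would have stopped, because there is no plateau and death could already be trimming the later generations.

First check how the mean was calculated. Divide the live count in each generation by two to the power of its division number, then take the mean weighted by those precursor cohorts. A raw cell average overweights the fastest dividers.

Then compare absolute numbers per generation on days three and four. If late generations shrink while early ones hold, that supports selective loss. If early generations actually gain cells, suspect shifted peak assignments or gating, and anchor generation zero to that day's unstimulated control. Also make sure that your gates keep small resting cells and the dimmest ones.

Next time, sample every 12 hours from days two to four with counting beads and annexin V. Include a lower-density well to check whether exhausted medium is driving the death.

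If these are human naïve T cells, try replating with 31.6 U/mL IL-2 plus anti-IL-2 (MQ1-17H12, 5 µg/mL) and anti-CD25 (basiliximab, 1 µg/mL). Under this blockade, IL-2 supports survival without extending division, making late means more reliable. The dose may need adjusting, so check that division matches antibodies-only wells while both have enough cells.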